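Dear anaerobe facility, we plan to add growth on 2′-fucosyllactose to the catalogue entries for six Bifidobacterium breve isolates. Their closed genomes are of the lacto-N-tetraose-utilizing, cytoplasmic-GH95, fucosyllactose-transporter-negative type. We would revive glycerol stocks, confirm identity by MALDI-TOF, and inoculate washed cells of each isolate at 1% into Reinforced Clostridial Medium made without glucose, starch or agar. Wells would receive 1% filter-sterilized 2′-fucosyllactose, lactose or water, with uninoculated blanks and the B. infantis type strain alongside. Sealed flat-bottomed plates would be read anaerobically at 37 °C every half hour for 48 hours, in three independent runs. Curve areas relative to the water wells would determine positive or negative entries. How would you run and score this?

To feed these isolates, 2′-fucosyllactose has to reach their fucosidase. With the enzyme in the cytoplasm and no transporter, I expect most of the sugar to stay outside, and lacto-N-tetraose uptake is unlikely to offer another way in. The likely result is therefore negative, which makes small false signals my main concern.

Carryover from the starter should be negligible after washing and a 1% inoculation. The medium's extracts and peptone may support some growth, but the water wells measure that. Filter sterilization avoids heat damage to the sugar, and omitting starch and agar removes an alternative substrate and haze. Lactose and B. infantis should reveal an inadequate medium or failed anaerobiosis.

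Could something else feed the test wells alone? Preparations of 2′-fucosyllactose can contain residual lactose, and no purity is given. As a rough illustration, a 3% impurity would supply 0.3 g/L, enough for a modest rise in turbidity. Cells that lyse could also release GH95, liberating lactose outside the survivors, although I would expect that effect to be late and weak. Water wells reproduce neither process. Integrated over 48 hours, even a small early gain could become a consistent excess area while nearly all the 2′-fucosyllactose remains untouched. The existing lactose wells provide the scale needed to distinguish that from substantial growth.

I would run the cultures as planned and tighten only the scoring. Express each isolate's water-subtracted area as a fraction of its water-subtracted lactose area, and enter small gains, roughly under a fifth, as negative under these conditions. Before entering anything higher as positive, confirm by chromatography of the spent medium that 2′-fucosyllactose itself was substantially consumed. I am fairly confident that all six will score negative, and that accepting any excess over water would risk false entries.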